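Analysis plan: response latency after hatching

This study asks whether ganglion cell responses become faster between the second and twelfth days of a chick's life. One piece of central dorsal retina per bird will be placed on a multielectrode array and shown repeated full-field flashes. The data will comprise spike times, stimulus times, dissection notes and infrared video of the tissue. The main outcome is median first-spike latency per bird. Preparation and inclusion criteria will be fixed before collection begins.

Preparation. All pieces will be cut with a continuous curved edge from retina that stayed unfolded throughout flattening. The target diameter is 2–3 mm, and smaller pieces will be accepted to avoid folds. Orientation will be sketched. Tissue gripped during transfer will be trimmed away smoothly.

Rationale. A standard notched square would simplify alignment, but its corners tend to trigger spreading depression in chick retina, even during high-magnesium dissection. Because this wave of depolarisation suppresses responses far from its source, discarding edge electrodes would not solve the problem. Uneven suppression between groups could also resemble an effect of age.

Inclusion. After about 30 minutes for attachment, recordings in normal-magnesium Ringer at 37 °C must show stable flash responses across the piece. Pieces with an advancing milky front will be excluded, and exclusions will be reported by age. We will examine each wave's origin for a corner, fold or grip mark and adjust the next dissection. These checks matter because support for rounding is observational.

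Comparison. Latencies will be compared between ages with the bird as the unit.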